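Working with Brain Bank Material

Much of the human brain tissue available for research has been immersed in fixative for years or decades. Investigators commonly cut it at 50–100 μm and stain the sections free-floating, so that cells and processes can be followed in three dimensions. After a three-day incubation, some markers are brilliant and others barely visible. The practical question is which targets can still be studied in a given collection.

A weak first result does not establish that the antigen is gone. Slow diffusion and antibody depletion can plausibly produce the same appearance, and supplying fresh primary often recovers labeling without retrieval or clearing.

Sections in buffered saline are first irradiated with ultraviolet light for 18–24 hours to suppress autofluorescence. They are permeabilized (0.3% Triton X-100, 30 minutes), blocked (2% horse serum added, two hours), and agitated in primary at normal strength, typically 1:200–1:250, for 72 hours at 4 °C. For faint or superficial markers, this incubation is repeated with new solution, starting with two rounds in all for 50 μm and three for 100 μm. Washed sections then receive secondary for two hours at room temperature, with a second, fresh application at 100 μm.

Because the supporting evidence is narrow, each laboratory should compare one to three rounds on serial sections, with its longest-stored tissue and no-primary controls. The right schedule is the shortest giving correct morphology and uniform signal through a confocal stack. Failure after three warrants a different antibody.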